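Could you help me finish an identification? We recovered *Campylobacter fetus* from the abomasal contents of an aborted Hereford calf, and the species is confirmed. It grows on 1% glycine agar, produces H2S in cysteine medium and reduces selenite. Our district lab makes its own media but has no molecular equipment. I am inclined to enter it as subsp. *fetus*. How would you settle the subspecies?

Leave it undetermined for now. Subsp. *venerealis* biovar intermedius fits all three results, because it can tolerate 1.1% glycine.

Retest in duplicate on 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, calculated on final volume including blood. Use McFarland 1 and three microaerobic days at 36–37°C. Call presumptive *fetus* only if it clearly grows above 1.1%. Otherwise, refer it for genetic confirmation as suspected intermedius.

This threshold has had little validation, so run genetically typed *fetus*, classical *venerealis* and intermedius alongside. All must grow without glycine, and only *fetus* should pass 1.1%.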